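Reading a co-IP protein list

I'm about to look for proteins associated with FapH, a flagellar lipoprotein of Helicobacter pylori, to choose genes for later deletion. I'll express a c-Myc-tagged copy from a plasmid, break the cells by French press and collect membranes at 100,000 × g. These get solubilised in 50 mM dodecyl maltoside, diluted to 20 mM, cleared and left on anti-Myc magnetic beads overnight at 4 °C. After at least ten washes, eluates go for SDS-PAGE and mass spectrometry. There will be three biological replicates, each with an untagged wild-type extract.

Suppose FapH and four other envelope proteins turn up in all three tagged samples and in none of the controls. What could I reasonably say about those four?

Let's follow FapH from the cell to the protein list. Its lipid anchor should carry it into the membrane pellet after the French press, while loosely attached soluble partners may stay in the supernatant. Detergent then extracts it, and clearing removes insoluble material, possibly including pieces of the flagellar motor. Overnight binding and ten washes shed weak partners. These losses shorten our list, but they don't undermine the proteins that remain.

Now we ask how a protein could arrive without associating with FapH. It could stick to the beads or antibody, but then it should also appear in the untagged extracts. Four proteins present in every tagged sample and no control are poorly explained that way, provided they aren't all hovering at the detection limit.

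Alternatively, it could share a scrap of membrane or a micelle with FapH, which the untagged control wouldn't reveal. For that to explain our list, membrane patches would have to survive extraction, or the same bystanders would have to ride along each time. At 50 mM, dodecyl maltoside is roughly 300 times its critical micelle concentration, and it remains over 100 times that during binding. Together with clearing and extensive washing, this makes chance co-packaging unlikely to dominate. Surviving fragments should also bring a broad crowd of abundant outer membrane proteins, whereas we have just four specific hits.

So we can reasonably say that these four reproducibly and specifically co-purify with tagged FapH, and are good candidates for members of a FapH-containing envelope complex. We can't say that each touches FapH directly, since one may bridge to another, or that each is needed for flagellar function. That is enough for choosing genes, so we should go ahead with the deletions, starting with the hits that have the strongest peptide support.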